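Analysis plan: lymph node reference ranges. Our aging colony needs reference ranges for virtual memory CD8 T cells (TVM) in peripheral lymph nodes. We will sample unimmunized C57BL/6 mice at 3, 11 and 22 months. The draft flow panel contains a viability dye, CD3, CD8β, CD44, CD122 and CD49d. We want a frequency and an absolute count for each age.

We will add anti-Ly49C/F/I/H (clone 14B11) in its own channel, because the usual TVM gate also holds Ly49+ regulatory CD8 cells. In spleen, these peak around 10–12 months and appear not to need T-bet, whereas TVM keep accumulating and do need it. A pooled range could therefore overstate middle-aged TVM and mislead anyone comparing knockouts against it.

We will gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi, then CD122hi CD49dlo. We will split that gate by Ly49, using naive CD8 cells as the negative reference and NK cells as the positive. Each mouse's Ly49+ fraction, f, gives its TVM frequency as the conventional frequency × (1 − f). Both fractions will also be reported as cells per node. The oldest group will be largest, since mice beyond 20 months vary widely.

The evidence comes from spleen, and laboratories report mixed findings. Before adopting the ranges, the analyst must compare f in nodes and matched spleens and check a fixed aliquot for Helios enrichment in the Ly49+ fraction.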